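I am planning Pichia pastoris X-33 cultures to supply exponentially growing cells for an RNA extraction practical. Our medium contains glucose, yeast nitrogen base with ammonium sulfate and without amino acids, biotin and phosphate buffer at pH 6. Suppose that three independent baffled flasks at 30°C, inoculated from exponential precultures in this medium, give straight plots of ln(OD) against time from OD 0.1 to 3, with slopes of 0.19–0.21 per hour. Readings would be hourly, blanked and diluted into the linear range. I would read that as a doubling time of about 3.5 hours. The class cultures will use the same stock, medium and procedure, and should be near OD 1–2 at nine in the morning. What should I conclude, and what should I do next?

Dividing ln 2 by 0.20 per hour gives 3.47 hours, and the range of slopes gives 3.3 to 3.65 hours. From what I know of Pichia, that is slower than in rich medium but believable in minimal glucose.

Could the straight lines mislead me? Detector saturation would flatten them, but the readings are blanked and diluted. The rise from OD 0.1 to 3 covers nearly five doublings and about seventeen hourly intervals in each of three flasks, so this is no brief transient. Glucose depletion, oxygen limitation or acidification would bend the plots as density rose, and they stay straight beyond my harvest range. A lag could upset the timing, but the class cultures will also come from exponential precultures in the same medium. None of these objections survives, so what remains is scheduling.

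I want about OD 1.4 at nine, since that is the middle of the window on a logarithmic scale. Starting at OD 0.1 requires a fourteenfold increase, which takes ln 14 divided by 0.20, or 13.2 hours. Inoculating at eight the previous evening allows thirteen hours and predicts OD 1.35. The slowest measured slope gives 1.18 and the fastest gives 1.53, both comfortably on target, and the whole run stays within the densities already measured.

There is also room for ordinary handling error. A 10% mistake in the inoculum, combined with either extreme slope, still gives roughly 1.06 to 1.69. At the central rate the cultures pass OD 1 at about half past seven and reach OD 2 at about eleven, so a late start to the practical would do no harm. They would not reach OD 3, the highest density at which I have evidence of exponential growth, until about one in the afternoon.

I am confident in a doubling time of about 3.5 hours under these conditions, and I see no reason for another pilot. I will inoculate the class flasks to OD 0.1 at eight in the evening, follow the same procedure and harvest at nine.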